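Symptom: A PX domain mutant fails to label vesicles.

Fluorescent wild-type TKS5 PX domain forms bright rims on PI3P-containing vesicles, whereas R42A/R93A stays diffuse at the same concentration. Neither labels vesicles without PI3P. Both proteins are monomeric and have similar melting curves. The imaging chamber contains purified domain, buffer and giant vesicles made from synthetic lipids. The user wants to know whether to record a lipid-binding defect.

Record it as a lipid-binding defect. This mutant misleads when a protein partner could be doing the recruiting, as on cellular endosomes. There, R42A removes detectable lipid binding with little effect on localisation, while R93A largely spares lipid binding but removes MT1-MMP association and recruitment.

Your chamber holds only purified domain and synthetic membranes, so there is no partner to lose. Proceed as usual: measure rim intensity, subtract the signal on vesicles lacking PI3P, and normalise to wild type. Report impaired binding to PI3P bilayers under these conditions.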